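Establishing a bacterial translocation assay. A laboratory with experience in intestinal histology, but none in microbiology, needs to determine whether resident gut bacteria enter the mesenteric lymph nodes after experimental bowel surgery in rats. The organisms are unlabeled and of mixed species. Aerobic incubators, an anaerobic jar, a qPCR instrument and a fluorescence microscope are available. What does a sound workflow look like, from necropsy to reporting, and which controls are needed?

Make quantitative culture the primary readout, since it demonstrates live bacteria. Showing entry into lymphoid tissue also requires sections, because bacteria in the capsule or attached lymphatics can yield colonies even after trimming and rinsing. Arrange brief training and colony identification with a diagnostic microbiology laboratory, and pilot the procedure first.

At a fixed time, commonly 24 hours after surgery, disinfect the abdomen and open it with sterile instruments. Swab the peritoneum, then use fresh instruments to remove the mesenteric nodes before opening bowel. Collect cecal contents last. Fix one node with its adjacent tissue, and weigh the others, reserving a portion for freezing.

Promptly homogenize the remainder in nine volumes of sterile, prereduced diluent. Spread 100 µl of neat homogenate and tenfold dilutions in duplicate on blood and MacConkey agar for 24 to 48 hours at 37°C. Incubate prereduced anaerobic blood agar in the jar, with an indicator, for up to five days. Have representative colonies identified by MALDI-TOF.

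Include unoperated and sham-operated rats, a diluent blank taken through the instruments and homogenizer, and cecal contents as a positive control. Spiked node homogenate checks recovery. A positive peritoneal swab suggests leakage or contamination.

Use 16S qPCR only as support, with extraction blanks and an inhibition control, because it detects dead bacteria and reagent DNA. Locate bacteria by FISH with a universal probe and a nonsense control. Scan whole sections, counting bacteria in surrounding tissue, capsule or sinuses, follicles and T cell zones. FISH is insensitive, so low colony counts may require sectioning the entire node, and seeing none does not exclude entry.

Report the proportion of positive rats, CFU per gram, organisms, detection limit (about 100 CFU/g per plate) and compartment counts, defining positivity beforehand and counting blind. Positive cultures with only peripheral bacteria indicate translocation to the node without demonstrated entry.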